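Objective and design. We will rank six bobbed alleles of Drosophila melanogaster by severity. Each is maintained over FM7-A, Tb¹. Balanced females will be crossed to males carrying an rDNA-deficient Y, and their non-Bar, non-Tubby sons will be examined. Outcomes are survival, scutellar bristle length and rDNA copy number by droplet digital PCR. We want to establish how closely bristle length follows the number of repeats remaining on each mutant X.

Required change to the stocks. Selecting against Bar and Tubby will not ensure that the mutant X is the only substantial rDNA source. FM7-A is an X;4 translocation, and its rDNA and essential X tip travel on an unmarked fourth, Ts(4). Balancer males die without this piece, so the stocks retain it. Non-balancer sons can inherit it unnoticed, masking bobbed phenotypes, inflating copy number and altering survival ratios.

Before taking measurements, we will move each allele onto FM7c. Because outcrossing alone may leave Ts(4) behind, we will then make the recessive fourth-chromosome marker sparkling-poliert homozygous. That step cannot come first, since it would kill FM7-A males. The tester stock will carry the same homozygous marker.

Verification. We will cross replacement-balancer females to marker homozygotes and backcross heterozygous balancer daughters. About half the balancer sons should show the marker. Essentially none, despite marked balancer sisters, would indicate the translocation.

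Analysis. Only sparkling sons from rebuilt stocks will enter the allele ranking and the regression of bristle length on copy number.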